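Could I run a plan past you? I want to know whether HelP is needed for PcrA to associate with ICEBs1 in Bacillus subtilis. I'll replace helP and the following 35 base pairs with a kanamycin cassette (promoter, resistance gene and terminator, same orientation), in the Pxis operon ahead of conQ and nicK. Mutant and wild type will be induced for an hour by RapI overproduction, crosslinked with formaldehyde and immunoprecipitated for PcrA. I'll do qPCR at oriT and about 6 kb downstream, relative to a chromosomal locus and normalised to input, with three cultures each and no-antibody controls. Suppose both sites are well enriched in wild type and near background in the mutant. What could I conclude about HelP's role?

The obvious reading is that HelP is needed to bring PcrA to the element, or keep it there: remove helP and PcrA disappears from both oriT and the downstream site. Your input normalisation handles differences in element copy number, and the no-antibody controls define background, so I'd believe the loss of signal.

What bothers me is what else that allele removes. The cassette puts a terminator inside the Pxis operon, ahead of conQ and nicK. Having it in the same orientation doesn't rescue them, because transcripts from both Pxis and the cassette's own promoter run into that terminator. Losing the following 35 base pairs might also disturb translation of the next gene, depending on where its ribosome binding site lies.

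Would reduced downstream expression give your result? Yes, because NicK is the relaxase that nicks oriT, and that nick provides the entry point for PcrA. With little or no NicK, you'd expect PcrA to be near background at oriT and at 6 kb, even if HelP had nothing to do with recruitment. Some terminator readthrough is possible, but you can't assume it supplies enough. The design also hides an interesting alternative, in which PcrA loads without HelP but cannot travel. That would give enrichment at oriT but little downstream, and you could only see it if nicking were intact.

I'd make an unmarked, in-frame helP deletion that preserves the downstream translation signals, confirm nicK expression and nicking at oriT, and repeat the ChIP. Then supply helP alone from another locus and check that it restores the wild-type pattern. If it fails to rescue your cassette strain but rescues the clean deletion, that points to polarity.

From the planned experiment, you could conclude only that this insertion abolishes detectable PcrA association. Loss of NicK is a likely and sufficient explanation, so whether HelP is required would remain open.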